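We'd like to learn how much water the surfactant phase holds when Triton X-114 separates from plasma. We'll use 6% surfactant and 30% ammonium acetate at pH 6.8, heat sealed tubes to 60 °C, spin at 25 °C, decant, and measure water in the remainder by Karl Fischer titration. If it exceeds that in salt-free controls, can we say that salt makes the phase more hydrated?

Evaporation during heating is the obvious objection, but your tubes are sealed. The weakness lies in attributing everything in a recovered fraction to one phase, because material that merely accompanies it gets counted as belonging to it. When cellulose is precipitated after a grafting reaction, loose crosslinked particles can come down too and be read as grafted polymer. Your titration would similarly count separate liquid as water of hydration, and could suggest an increase even if salt actually dried the phase.

So no, not from that procedure. Salt-free tubes have surfactant at the bottom, but at 20–30% ammonium acetate it can rest between two aqueous layers, and only the upper one pours away. Inspect a pilot tube for each condition. Wherever you find three layers, decant and then slowly draw off the lowest through a microsyringe. Spin again to look for stray aqueous liquid, and only then dilute or titrate the surfactant phase.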